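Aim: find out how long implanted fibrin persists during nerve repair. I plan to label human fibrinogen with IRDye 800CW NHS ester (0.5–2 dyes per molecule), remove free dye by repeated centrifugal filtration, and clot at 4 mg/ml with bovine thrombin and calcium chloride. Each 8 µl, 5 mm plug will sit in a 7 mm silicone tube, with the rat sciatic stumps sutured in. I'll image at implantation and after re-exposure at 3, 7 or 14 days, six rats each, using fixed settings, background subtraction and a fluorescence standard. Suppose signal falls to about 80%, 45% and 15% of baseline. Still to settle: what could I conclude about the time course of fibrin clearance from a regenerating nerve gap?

The obvious reading is that the implanted fibrin is mostly present at day 3, about half gone by day 7 and largely cleared by day 14. Interpolation puts the halfway point at roughly six to seven days.

This would not describe a regenerating gap if the dye made the clot inhospitable to cells and axons. For that to happen, labelling would have to disrupt polymerisation or block a substantial share of the cell-binding or plasmin-cleavage sites. Fibrinogen is about 340 kDa and has roughly 200 lysines. Adding 0.5–2 dyes of about 1 kDa each modifies at most around 1% of those lysines on average, spread over different positions, and adds less than 1% to its mass. Nearly all sites remain available, and free dye has been removed. The stumps also supply their own fibrin and fibronectin, and rat sciatic nerve readily bridges a 5 mm gap in a silicone tube. There is little reason to expect this light labelling to prevent repair.

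Re-exposure avoids attenuation by overlying muscle and skin, while individual baselines and the standard make the time points comparable. The percentages remain approximate measures of implanted material, since fluorescence includes any labelled fragments still in the tube.

The straightforward reading holds. The implanted plug provides a temporary scaffold, with about half cleared in the first week and only a small remainder after two weeks.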